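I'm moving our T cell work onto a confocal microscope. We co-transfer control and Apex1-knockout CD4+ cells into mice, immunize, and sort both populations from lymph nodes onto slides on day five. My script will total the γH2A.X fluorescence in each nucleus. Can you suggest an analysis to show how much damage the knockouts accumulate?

Reserve some sorted cells for an aldehyde-reactive probe assay of abasic sites, because your images will not count them. Nuclear γH2A.X tracks active replication and repair signaling, whichever instrument records it. Your healthy, expanding controls should be bright. Knockouts should be fainter despite more lesions and apoptosis, plausibly because they incise less DNA and cycle less. Compare nuclear intensities within each mouse, add cleaved caspase-3, and read faint staining with abundant lesions and death as defective repair. Other groups' observations vary, so try a small batch first to confirm the direction.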